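Error bars reflect only what was allowed to vary. When every repeat uses the same method, a result can look precise and still jump once the method changes.

Biologists encounter this in the tails of messenger RNAs, which consist mostly of the base adenosine. One sequencing technique can report another base, uridine, just as often at the tail's start, while others find little there. The discrepancy is unexplained, and extra reads from the same preparation cannot resolve it.

Crop scientists encounter it when judging plant water from reflected infrared light. Instruments with different mirrors and gratings can give offset values, possibly because of stray light and background detector signal. One field may then seem drier than another, however often each is measured.

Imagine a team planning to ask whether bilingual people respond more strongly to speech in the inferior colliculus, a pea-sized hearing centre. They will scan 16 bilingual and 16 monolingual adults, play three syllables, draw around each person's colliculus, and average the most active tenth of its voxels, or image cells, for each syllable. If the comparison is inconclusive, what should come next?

More volunteers would be like more reads or more field readings, adding precision while leaving the method unexamined. The drawing and voxel choice are this team's instrument, and only a handful of voxels speak for each person. A language effect could be exaggerated or missed.

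For bilingualism that remains a suspicion, prompted by modest evidence from tinnitus. There, a heightened response found with hand drawings and the top tenth of voxels can melt away when the same scans get a standard template and one fixed voxel set. For reasons unknown, the outline seems to matter most and can affect patients more than controls, so no single correction will reconcile the methods.

The team should keep its declared analysis as primary and compare four versions: drawings made blind to group and a template, each with voxels chosen per syllable and once for all syllables. That separates the outline's influence from the selection's. They should publish all four estimates with intervals, and assert a bilingual difference only if its direction and approximate size persist across outlines.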